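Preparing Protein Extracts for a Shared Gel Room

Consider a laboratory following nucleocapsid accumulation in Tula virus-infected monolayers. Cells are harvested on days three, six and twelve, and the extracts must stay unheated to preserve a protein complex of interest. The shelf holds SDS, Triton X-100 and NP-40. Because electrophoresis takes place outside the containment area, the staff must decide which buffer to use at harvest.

Harshness is a poor guide to inactivation. Hantavirus-infected cells can stay infectious in unheated 1% SDS, even though it works well against free particles. Begin with the gentler 0.5% NP-40 for 30 minutes, and verify it locally, since supporting evidence is limited. Treat the heaviest infected harvest with the smallest intended volume, wash out the reagent by ultrafiltration, and allow at least 7–9 days of outgrowth on fresh cells. Examine supernatants by immunostained plaque assay, with controls showing that survivors could grow. Release requires uniformly negative treated replicates and biosafety approval.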